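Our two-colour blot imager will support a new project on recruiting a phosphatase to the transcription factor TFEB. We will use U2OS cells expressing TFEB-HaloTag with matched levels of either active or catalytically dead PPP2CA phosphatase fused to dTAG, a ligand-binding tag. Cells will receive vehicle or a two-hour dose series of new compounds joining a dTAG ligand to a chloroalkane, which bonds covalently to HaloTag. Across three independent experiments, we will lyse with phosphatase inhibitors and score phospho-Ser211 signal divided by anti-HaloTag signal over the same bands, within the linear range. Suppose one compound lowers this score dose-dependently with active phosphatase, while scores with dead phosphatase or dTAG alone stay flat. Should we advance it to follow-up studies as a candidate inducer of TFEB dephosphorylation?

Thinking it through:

A falling ratio could mean less phospho-Ser211 signal or more anti-HaloTag signal, so the covalent chemistry deserves a look first. A compound attached to HaloTag might change how well the antibody recognizes it. However, the same attachment occurs in cells carrying dead phosphatase or dTAG alone, so their scores would shift too. They stay flat. Masking of Ser211 by the recruited protein is also implausible, because the dTAG interaction is noncovalent and comes apart on a denaturing gel.

Could the compound lower phosphorylation indirectly? Ser211 is an mTORC1 site, and a molecule that stressed lysosomes or inhibited that kinase could reduce the score without recruiting anything. Parking a bulky protein beside TFEB could likewise obstruct the kinase. Yet the first effect should appear in both controls, and the second with the dead enzyme, which has the same bulk and is expressed at the same level. Extra active PPP2CA might lower baseline phosphorylation, but that is already present in the vehicle sample and would not by itself produce a dose response.

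We should also consider whether the loss could arise during measurement. Phosphatase inhibitors limit dephosphorylation after lysis. Dephosphorylated TFEB runs faster, but we are reading both colours over the same bands within the linear range, so the ratio follows phosphorylation per unit of fusion protein and corrects for loading or abundance changes. Screening several compounds does leave room for a chance hit, although a graded response across three independent experiments, confined to the active enzyme, is ample for choosing what to study next.

Yes, we should advance the compound. The effect depends on both dose and a catalytically active phosphatase fusion, and the planned controls answer the plausible alternatives, so we can be reasonably confident in calling it a candidate inducer of TFEB dephosphorylation at Ser211.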